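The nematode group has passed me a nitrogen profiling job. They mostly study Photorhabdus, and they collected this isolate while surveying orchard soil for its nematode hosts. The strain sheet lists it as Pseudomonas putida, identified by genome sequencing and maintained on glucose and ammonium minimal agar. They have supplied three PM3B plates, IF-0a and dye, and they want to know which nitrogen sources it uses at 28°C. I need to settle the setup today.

Given who sent it, my first thought is whether the fluid needs replacing. That concern applies to Photorhabdus, whose respiration and growth are reportedly inhibited by IF-0a, and whose tested strains failed to use inorganic nitrogen. For one of those cultures I would make ammonium-free M9 with mannose and rely on an amino acid as the positive control.

But the genome places this isolate in Pseudomonas, and it already lives on agar with ammonium as its nitrogen source. Sharing soil with the nematodes gives me no reason to expect inhibition, so I will use the standard method.

I will suspend the cells in IF-0a with dye at the manufacturer's recommended density, and add the usual carbon supplement for nitrogen plates. Each well gets 100 µL, and all three plates will be read kinetically at 28°C. The ammonia well is a sensible positive control for this organism. I will report a nitrogen source as supporting respiration wherever the replicates consistently exceed their own no-nitrogen wells.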